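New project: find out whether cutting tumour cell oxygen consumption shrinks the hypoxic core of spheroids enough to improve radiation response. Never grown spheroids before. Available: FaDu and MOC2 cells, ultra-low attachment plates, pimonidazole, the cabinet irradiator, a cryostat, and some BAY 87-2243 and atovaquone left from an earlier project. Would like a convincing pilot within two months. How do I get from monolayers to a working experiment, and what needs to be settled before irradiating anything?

Start with FaDu, which usually forms compact spheroids, and show that the drugs reduce hypoxia before you irradiate. Try MOC2 alongside, but drop it if it only forms loose aggregates.

In weeks 1 and 2, seed 1,000 to 10,000 cells per well in 200 µL in round-bottom ultra-low attachment plates, spin at 300 g for five minutes, and replace half the medium every two to three days. Aim for diameters of 500 to 600 µm after four to seven days, which should give hypoxia without extensive necrosis. Adding 2% Matrigel can help compaction.

Use weeks 3 and 4 to settle dosing. Try 10 to 30 µM atovaquone for 24 hours, keeping serum constant because atovaquone binds protein heavily. Titrate BAY 87-2243 separately in each line, from 10 nM to about 1 µM in FaDu and to at least 20 µM in MOC2, since it can be far weaker in mouse cells. Check solubility, as 20 µM at 0.1% DMSO needs a 20 mM stock. Neither range is guaranteed, so measure oxygen consumption, because slower growth does not prove a block. The lowest dose that abolishes FCCP-stimulated respiration is your ceiling, and a partial block may be enough to reoxygenate. Add 100 to 200 µM pimonidazole for the last two to three hours, fix, cryoprotect in 30% sucrose, and cut 10 µm sections. Embed about ten spheroids together and score only central sections. You want a smaller hypoxic fraction at unchanged diameter and viability.

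Before irradiating, get the dosimetry checked for your plate and shelf, confirm that dissociated spheroids form colonies, and fix the medium depth and handling. Moving or feeding spheroids disturbs their oxygen gradients, so let them rest warm beforehand and keep the drug present during exposure.

In weeks 5 to 8, give 0, 4, 8 and 12 Gy with or without drug, then wash, dissociate and plate for colonies at 10 to 14 days. Normalise to each treatment's unirradiated control and stagger three repeats. Include drug-treated monolayers and spheroids dissociated just before irradiation, since sensitisation confined to intact spheroids is what points to reoxygenation. If dissociation proves unreliable, use regrowth delay, allowing three to four weeks.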